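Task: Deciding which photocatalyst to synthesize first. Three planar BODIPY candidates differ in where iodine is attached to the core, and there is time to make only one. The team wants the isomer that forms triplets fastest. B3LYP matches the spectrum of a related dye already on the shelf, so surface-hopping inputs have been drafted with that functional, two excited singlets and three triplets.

Hold the ranking until the higher states are checked. Low ππ* states hardly couple to one another, and these inputs probably omit their strong spin–orbit partners, the iodine lone-pair (nπ*) charge-transfer states. Simply adding roots is insufficient, since B3LYP can place those states over 1 eV too low and exaggerate mixing. For each isomer, run ADC(2) up through the nπ* and C–I σ* excitations. Choose a functional that reproduces them, trying about 50% exact exchange, and include them in the dynamics. Treat close rankings as unresolved, because the functional's effect on crossing times is untested.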